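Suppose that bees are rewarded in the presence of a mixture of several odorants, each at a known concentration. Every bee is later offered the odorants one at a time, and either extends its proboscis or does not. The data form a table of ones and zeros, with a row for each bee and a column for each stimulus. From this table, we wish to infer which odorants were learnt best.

As an illustrative model, let odorant i have memory strength mᵢ, and let perceived intensity s(c) rise with concentration c. A bee responds when mᵢs(c) exceeds its threshold. The proportion responding is then

pᵢ = F(mᵢs(c)),

where F is the cumulative distribution of thresholds.

For large inputs, F flattens near one. Hence, at training concentrations, unequal memories can give indistinguishable proportions, even when c is matched across odorants.

Reducing c moves the inputs onto the rising part of F, where weaker memories lose responders first. We therefore add a common test concentration,

c* ≈ (lowest training concentration)/10.

Training at 1:10 and 1:100 thus gives c* = 1:1000. The divisor is a thinly supported rule of thumb, so pilot it, lowering c* if all proportions match the blend and raising it if all approach zero.

Low pᵢ could also mean negligible s, so separate bees must learn and discriminate every odorant at c*.

Finally, observations are paired within bees. Apply Cochran's Q, make k McNemar comparisons with the blend at 0.05/k, and report the proportions at c* as a ranking for this mixture only.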